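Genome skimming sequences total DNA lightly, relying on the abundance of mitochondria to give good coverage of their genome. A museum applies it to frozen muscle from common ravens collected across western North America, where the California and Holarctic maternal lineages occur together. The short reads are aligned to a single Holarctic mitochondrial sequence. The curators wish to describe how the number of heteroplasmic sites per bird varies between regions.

A skim is still a set of whole-genome reads, and its mixed-site counts depend on the reference. Birds from a deep lineage other than that of the reference can acquire many false heteroplasmies. Abundant mitochondrial coverage, mapping quality above 30 and a 15% minor allele requirement do not rule this out. Regions rich in California-lineage ravens could therefore appear unusually heteroplasmic for purely technical reasons.

Treat the initial alignment only as a means of sorting birds on a coding-region tree. Pick a complete, sound reference near the base of each lineage, and run every specimen against each one separately with unchanged settings. Take each bird's count from its own lineage's reference. Outlier removal and regional comparisons must wait until this is done.

The evidence for the effect is limited, and its size in skims should be measured directly. Within each lineage, compare counts from the two references with a rank test, looking for an excess on the foreign one. Calls that persist after matching may still come from contamination or nuclear copies of mitochondrial DNA.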